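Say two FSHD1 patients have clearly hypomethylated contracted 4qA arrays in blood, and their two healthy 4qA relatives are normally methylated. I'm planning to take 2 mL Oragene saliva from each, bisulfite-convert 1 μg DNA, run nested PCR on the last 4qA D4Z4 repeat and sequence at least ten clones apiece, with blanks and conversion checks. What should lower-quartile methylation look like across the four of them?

Let's start with what we physically read. Each clone reports which CpGs resisted bisulfite on one copy of the distal 4qA repeat. A patient with a second, normal-length 4qA allele gives us a mixture of poorly and well methylated molecules, and we use the lower quartile to pick out the contracted allele that an average would blur.

Now we swap blood for saliva, which contains leukocytes, cheek epithelium and bacteria. Bacterial DNA reduces our human input but shouldn't amplify, and even if only half the microgram is human, we start with roughly 150,000 haploid genomes before conversion losses. Could the epithelial cells change the answer? They would have to shift methylation by some twenty percentage points or more to erase the usual gap. Much of the human DNA comes from leukocytes anyway, and hypomethylation of the contracted array is shared across somatic tissues. We might see modest shifts from blood, but a reversal is unlikely.

Next we consider which molecules get sampled. If a patient has two amplifiable alleles in equal proportion, ten clones will include two or fewer from the contracted one about 5% of the time, which could lift the quartile. That is a reason to sequence more clones from an ambiguous sample, but it doesn't alter our expectation. Incomplete conversion and contamination are covered by the checks, and without a hypomethylated allele we would see mostly well methylated clones with no distinct low cluster.

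So we should see the four separate as they did in blood. As rough figures, both patients should have lower-quartile methylation below about 25%, often around 5–20%, and both relatives should be above about 35%, often around 40–65%. A patient with two amplifiable 4qA alleles may show two clusters of clones, while the lower quartile still falls in the FSHD range.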